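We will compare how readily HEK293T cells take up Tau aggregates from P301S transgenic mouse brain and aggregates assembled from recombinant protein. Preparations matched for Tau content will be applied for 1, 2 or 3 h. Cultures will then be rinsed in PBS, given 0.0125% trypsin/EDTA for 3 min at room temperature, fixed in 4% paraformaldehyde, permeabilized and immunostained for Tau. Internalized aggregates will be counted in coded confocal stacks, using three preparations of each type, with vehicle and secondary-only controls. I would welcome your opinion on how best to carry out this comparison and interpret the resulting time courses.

The main question is whether a counted spot is really inside a cell. Tau aggregates bind surface heparan sulphate, so PBS alone will not remove them. However, 0.0125% trypsin is roughly 5 μM enzyme, and the disordered coat of a Tau filament is rich in accessible cleavage sites. Three minutes should strip much of that coat, although the resistant core may remain. An antibody against a terminal region should therefore see little surface material, whereas internalized Tau is shielded because permeabilization follows fixation. Residual spots would have to rival the internal count and lie too close to the membrane to be resolved before they changed the comparison, which is unlikely with a cell outline marker and confocal stacks.

Trypsin and EDTA also loosen HEK293T cells, as can calcium-free PBS. Heavy loss could bias the surviving sample, but brief, dilute treatment on coated coverslips should leave enough cells, and both arms receive the same handling. Gentle additions, prompt quenching with serum-containing medium and immediate fixation should suffice.

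Equal Tau mass also need not mean equal particle number. A severalfold difference in filament length could alter both the number of spots and the ease of uptake, so the preparations should be sonicated to similar lengths. Pelleting and washing them before matching removes monomer and any free heparin used in assembly, which would compete for uptake.

The comparison is sound with this handling. Use a phosphorylation-independent antibody against a terminal epitope shared by both preparations, and confirm stripping with a 4 °C binding control processed identically. Report spots and integrated intensity per cell, along with the percentage of positive cells. Counts should rise over 1 to 3 h, and a consistently steeper rise indicates faster net accumulation. A plateau may reflect endosome fusion or degradation, and greater uptake does not itself establish greater seeding.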